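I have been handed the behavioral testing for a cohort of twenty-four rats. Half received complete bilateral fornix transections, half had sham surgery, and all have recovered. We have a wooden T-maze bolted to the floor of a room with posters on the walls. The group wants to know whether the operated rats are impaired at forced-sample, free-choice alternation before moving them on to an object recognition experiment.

These transections are complete and permanent, which settles my choice of task. Damage like this usually impairs ordinary alternation plainly, even with every cue available.

I would worry about a stationary maze if we were only turning a circuit down, as with chemogenetic inhibition. A mildly impaired rat can keep its score up by remembering how the sampled arm looked or felt. For that experiment I would pretrain a condition in which the maze turns unpredictably between runs while the start stays in the same place in the room. Here I have no subtle, partial effect to uncover, and nobody is asking which cues the rats use. The bolted maze will do.

I will habituate the animals and run about twelve standard sessions of eight trials, blind to surgery. I will balance the sample sides, wipe the arms as usual, and keep the delay and handling the same for everyone. Then I will compare percent correct between groups, with the rat as the unit, and confirm the transections histologically once all testing ends.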